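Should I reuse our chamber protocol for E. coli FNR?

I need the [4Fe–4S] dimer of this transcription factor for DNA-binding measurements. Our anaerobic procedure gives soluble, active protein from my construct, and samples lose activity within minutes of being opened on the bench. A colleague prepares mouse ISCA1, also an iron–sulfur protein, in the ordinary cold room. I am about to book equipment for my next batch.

Copying your colleague would make functional FNR look like a poor DNA binder, because oxygen breaks down the cluster that supports its dimerization. Air is worth trying for an untested carrier or one that precipitates anaerobically, as mouse ISCA1 sometimes does. Even that varies by lab and needs checking for each construct.

Your protein already stays soluble in the chamber and quickly fails outside it, so there is nothing to compare. Book the chamber, follow the existing protocol, confirm the usual spectrum, and keep the binding reactions free of oxygen.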